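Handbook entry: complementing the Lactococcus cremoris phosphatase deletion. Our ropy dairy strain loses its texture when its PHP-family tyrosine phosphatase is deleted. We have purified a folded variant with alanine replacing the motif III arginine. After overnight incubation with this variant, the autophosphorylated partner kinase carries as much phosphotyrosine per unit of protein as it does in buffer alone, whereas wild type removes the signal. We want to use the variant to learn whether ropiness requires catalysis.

Inactivity was measured on the partner kinase itself, after long incubation. Mutants can mislead when judged only on artificial substrates, because they may still dephosphorylate their protein partner. That gap is absent here, so complement as usual.

1. Introduce wild type, variant, and empty vector separately, to compare against full and absent rescue.
2. Check phosphatase abundance and kinase phosphorylation, to confirm the variant behaves as expected in cells.
3. Score ropiness. Failed rescue means catalysis is probably required, while rescue with a hyperphosphorylated kinase supports a noncatalytic role.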